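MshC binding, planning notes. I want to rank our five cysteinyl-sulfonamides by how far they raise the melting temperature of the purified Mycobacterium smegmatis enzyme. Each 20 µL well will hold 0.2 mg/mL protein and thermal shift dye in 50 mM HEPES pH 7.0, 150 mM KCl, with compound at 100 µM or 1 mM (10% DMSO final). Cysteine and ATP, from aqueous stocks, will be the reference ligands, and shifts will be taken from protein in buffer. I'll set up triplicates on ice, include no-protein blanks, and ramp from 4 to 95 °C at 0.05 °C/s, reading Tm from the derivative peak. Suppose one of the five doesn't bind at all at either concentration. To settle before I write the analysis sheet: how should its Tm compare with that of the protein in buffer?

The dye fluoresces as unfolding exposes hydrophobic surface, so Tm reflects everything that affects the protein's stability, including the solvent. The compound wells contain 10% DMSO, roughly 1.4 M, while the buffer reference contains none. That much DMSO commonly lowers protein melting temperatures by roughly one to several degrees, although the size and occasionally the direction depend on the protein. No-protein blanks cannot correct for this.

The non-binder will therefore probably melt below the protein in buffer, by about the same amount at 100 µM and 1 mM because the DMSO is the same. That offset is comparable to real ligand shifts, so a weak binder could read as zero or negative. The order of the five should survive, but binding calls and comparisons with aqueous cysteine and ATP would be biased.

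Add triplicate wells of protein with 10% DMSO, and bring the cysteine and ATP wells to 10% as well. In the sheet, calculate every shift against that vehicle control, where a non-binder should read zero within replicate error.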